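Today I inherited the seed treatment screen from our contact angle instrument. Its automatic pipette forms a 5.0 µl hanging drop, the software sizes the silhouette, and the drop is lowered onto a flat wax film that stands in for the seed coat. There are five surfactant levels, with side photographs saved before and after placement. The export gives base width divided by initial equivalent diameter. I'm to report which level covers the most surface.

Nothing falls in this instrument, but the starting size still comes from an outline, and an outline counts trapped air as liquid. If the soapier samples pick up more bubbles in the tip, their exported ratios could drop while their footprints grow.

So I want areas at equal liquid volume. I'll take base width D at the same settled time for every drop and rank by A = πD²/4, checking from above on a few fresh drops that the patches are round. If only the ratio survives in the export, I'll remeasure the photograph. For a unitless figure I'll divide D by the diameter of the liquid alone, (6V/π)^(1/3), which is 2.12 mm for 5.0 µl.

I can't assume air is present, since the evidence is qualitative and comes from a different setup. I'll search the hanging-drop pictures for bubbles and flag drops that exceed 2.12 mm by more than plain water scatters. Oversized drops that look clear call for weighing a batch. Finally, I'll repeat the ranking without bubbly drops and report the area gained at each surfactant step.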